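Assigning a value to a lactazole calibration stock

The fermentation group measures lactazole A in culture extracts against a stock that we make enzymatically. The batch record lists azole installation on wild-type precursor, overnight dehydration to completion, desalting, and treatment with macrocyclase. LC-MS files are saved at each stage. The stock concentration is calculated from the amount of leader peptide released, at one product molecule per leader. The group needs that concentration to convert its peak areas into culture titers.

The macrocyclase enters this batch only after dehydration has ended. Under those conditions the dehydratase converts all five free serines, unhindered by the existing azoles, and the stock should be mainly Dha4-lactazole. Leader is released whichever macrocycle forms, so counting it overstates the native content. A curve built on the small native peak would then inflate every culture titer.

1. Hold the stock until its identity is settled. Complete cyclization says nothing about how many serines were dehydrated.
2. Work through the saved intermediate spectra, allowing 20.026 Da per azole and 18.011 Da per dehydration. The overnight step should have removed roughly 90 Da if it was exhaustive. Native lactazole requires only 72 Da.
3. Compute the neutral product as modified precursor minus leader amide minus 18.011 Da. This ties the prediction to the material actually cyclized.
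4. Display doubly charged traces, about 0.1 m/z wide, for Dha4-lactazole at 692.20, native at 701.20 and the underdehydrated form at 710.21. Add the leader amide and a ±100 m/z range around the quadruply charged precursor, which exposes unfinished intermediates.
5. Fragment the main product to locate the additional dehydration, and reject the batch as a native calibrant if it is confirmed.
6. Remake it with the whole enzyme set from time zero, each at 1–2 µM, plus 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP. Leave it overnight at 25 °C. Do not keep a separate azole step and merely combine dehydratase with macrocyclase, since that yields chiefly the +18 Da form.
7. Repeat step 4 on each new batch. The idea that cyclization races dehydration comes from endpoint data, so it cannot guarantee a batch's composition.
8. Purify the native peak, verify its retention and fragmentation against authentic lactazole A, and quantify that purified material. Recalculate any titers that relied on a staged batch.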